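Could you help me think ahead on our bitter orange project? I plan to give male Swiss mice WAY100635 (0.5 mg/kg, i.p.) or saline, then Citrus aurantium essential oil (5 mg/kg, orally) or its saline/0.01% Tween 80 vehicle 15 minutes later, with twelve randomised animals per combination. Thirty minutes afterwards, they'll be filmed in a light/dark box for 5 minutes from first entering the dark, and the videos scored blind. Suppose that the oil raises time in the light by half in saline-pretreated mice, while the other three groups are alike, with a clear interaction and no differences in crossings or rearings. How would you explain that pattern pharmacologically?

Time in the light reflects a balance between exploration and avoidance, but it also depends on how much a mouse moves. I first wonder whether stimulation, or sedation that leaves animals sitting on the bright side, could produce the increase. A movement effect large enough to add half again to light time should usually disturb crossings or rearings. Both are unchanged, so I find that unlikely.

Next I ask whether WAY100635 could hide any anxiolytic's effect. If it simply made mice more anxious, offsetting the oil, the antagonist-only group should spend less time in the light, and it doesn't. A floor could conceal that, but only if controls already barely entered the light, which the raw times will show. The antagonist would otherwise have to be silent alone yet suppress anxiolysis by any route. It is a potent, fairly selective 5-HT1A antagonist, and drugs such as benzodiazepines act directly on GABA-A receptors, so I have little reason to expect blanket suppression. It does have dopamine D4 activity, but 5-HT1A blockade is the much likelier explanation at this dose.

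If the oil were inactive, I'd expect all four groups to be alike. If it worked independently of 5-HT1A receptors, I'd expect the increase to survive pretreatment, with little interaction. Your pattern fits neither, and the matched injections and gavage account for handling.

I would therefore explain it as an anxiolytic-like effect of the oil that depends on 5-HT1A receptor signalling, with no evident motor effect. WAY100635 does little alone because basal signalling at these receptors contributes little to this behaviour under your conditions, but it blocks the signalling that the oil needs. That leaves open whether an oil constituent activates the receptor directly or acts through endogenous serotonin, and whether the receptors involved are raphe autoreceptors or postsynaptic ones.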